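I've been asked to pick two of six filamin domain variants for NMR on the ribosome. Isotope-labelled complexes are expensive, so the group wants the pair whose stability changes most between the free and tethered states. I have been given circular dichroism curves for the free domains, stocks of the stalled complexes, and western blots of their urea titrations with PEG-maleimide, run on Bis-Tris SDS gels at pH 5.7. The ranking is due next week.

My ranking rests on differences between free energies, so a distorted curve could send the wrong variant to the spectrometer. The likeliest trap is treating the blot as straight rows. SDS doesn't guarantee that, because peptidyl-tRNA can move down the gel after incubation in middling urea. A copied box would drop counts just where I may need them to define a midpoint. I might also reject a good variant as degraded.

First, I'll set up each titration without the PEG reagent to see where the tRNA-linked chain runs. Once incubation is over, I'll treat part of each tube with RNase A and load it next to the untreated part. If the dip vanishes into a flat line of free chain, it depends on the tRNA, and I shouldn't read clipping, release or a folding event into it. If it survives, I need to examine incomplete digestion, proteolysis and warped gels. The observation comes from one protein system and has no proven mechanism, so I'll note its size, range and any high-urea recovery myself. The free domains can't serve as this control, since they have no tRNA.

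Next, I'll confirm that each variant has one buried cysteine outside the tunnel, and that samples had at least two hours at 10 °C, ten minutes with 2 mM PEG-maleimide and excess DTT. Then I'll place boxes by hand in each lane, requiring resolved bands in the linear range, and calculate f = labelled/(labelled + unlabelled).

I'll fit f = a + bK/(1 + K), using K = exp[m([urea] − C)/RT], to get baseline a, amplitude b and midpoint C. I'll stop at about 3 M because ribosomes come apart, even if peptidyl-tRNA remains visible. That means fixing m at each free variant's value and assuming tethering leaves it unchanged.

Finally, I'll check that labelling reproduces circular dichroism for a free domain, and that a very long linker approaches that stability. Then I can subtract each tethered mC from its free counterpart and choose the two largest changes.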